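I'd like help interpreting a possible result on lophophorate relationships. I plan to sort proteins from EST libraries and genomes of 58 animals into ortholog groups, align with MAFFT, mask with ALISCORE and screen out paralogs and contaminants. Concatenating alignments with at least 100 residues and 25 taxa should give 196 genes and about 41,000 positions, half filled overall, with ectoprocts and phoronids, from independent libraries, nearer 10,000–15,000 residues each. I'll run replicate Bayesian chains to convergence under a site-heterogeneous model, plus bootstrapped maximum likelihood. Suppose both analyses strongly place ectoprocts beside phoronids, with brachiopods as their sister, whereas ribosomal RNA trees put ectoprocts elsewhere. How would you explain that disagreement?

I would favour your tree, with a monophyletic Lophophorata, and attribute the disagreement mainly to the limitations of ribosomal RNA.

The rRNA genes are effectively one locus of a few thousand sites, and the lophotrochozoan lineages separated rapidly, over 500 million years ago. Little signal survives from such short branches, so unequal rates and base composition can easily draw ectoprocts towards unrelated groups. Your 196 genes average out single-locus quirks, and the site-heterogeneous model handles repeated substitutions better, reducing long-branch attraction.

Could the half-empty matrix be pulling ectoprocts and phoronids together instead? That would be plausible if they had very few informative sites, or gaps so matched that they barely overlapped other taxa. Here each has 10,000–15,000 residues from independent libraries, and every gene is represented in at least 25 taxa, giving ample comparisons. Both methods also treat missing positions as unknown, so shared absence does not count as shared ancestry. The gaps are an unlikely explanation, and your result would support a common origin of the lophophore in these three groups.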